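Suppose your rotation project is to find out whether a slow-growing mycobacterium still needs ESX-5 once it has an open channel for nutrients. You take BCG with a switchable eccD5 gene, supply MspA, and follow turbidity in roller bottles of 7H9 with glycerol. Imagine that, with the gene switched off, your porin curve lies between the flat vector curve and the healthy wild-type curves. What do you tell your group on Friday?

If you announce partial rescue, you may be blaming the porin for inhibition caused by your broth. Two ingredients deserve suspicion, copper and zinc. Most of you would think of copper, but take it away and the ordinary dose of zinc can still inhibit these cells.

You might object that wild type with MspA grows beautifully. It does so even when the conditional strain is suffering. The informative bottle holds the conditional strain with porin and no repression. If that trails its vector partner, suspect metals.

So weigh out the base yourself, omitting copper, zinc and iron. Supply glycerol and tyloxapol, with no albumin or Tween. Expect thinner cultures, and bring iron back first if necessary, since it is the tolerated one. Deplete for three days with 100 ng/mL anhydrotetracycline, wash, start at OD600 0.01, and renew the drug weekly. Keep antibiotics identical, because kanamycin can bind copper. Now ask whether the repressed porin culture matches unrepressed controls in that broth.

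Our knowledge here comes from one M. tuberculosis strain, so test each metal individually in your BCG.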